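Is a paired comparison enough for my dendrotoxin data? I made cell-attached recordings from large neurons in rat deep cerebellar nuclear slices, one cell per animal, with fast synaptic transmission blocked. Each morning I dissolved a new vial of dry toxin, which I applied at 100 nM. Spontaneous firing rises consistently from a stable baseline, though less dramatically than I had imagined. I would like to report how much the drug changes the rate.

Yes, go ahead with the paired analysis. Subtract each cell's baseline rate from its rate in toxin, then report the mean difference with its 95 percent confidence interval and plot the individual pairs.

A small response raises concern about lost potency when dissolved dendrotoxin has spent weeks in the freezer, with four weeks serving as a tentative limit. You dissolved yours on each recording day, so that concern does not apply and gives you no reason to repeat anything. Modest increases are normal in these neurons, so report yours as measured.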